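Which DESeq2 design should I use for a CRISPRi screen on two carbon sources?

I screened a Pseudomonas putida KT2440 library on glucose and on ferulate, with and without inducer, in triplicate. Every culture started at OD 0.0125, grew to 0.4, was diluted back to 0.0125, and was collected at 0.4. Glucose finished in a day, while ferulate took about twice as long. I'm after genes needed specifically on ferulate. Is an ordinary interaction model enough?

Yes, it is. The thing to check is whether your arms went through different numbers of generations. When they do, fold changes can scale nonlinearly, so even per-generation scores may show differences that aren't there. That is when people estimate each strain's doublings and align them with cyclic LOESS before testing.

Your ODs settle the question. Going from 0.0125 to 0.4 is a 32-fold increase, or five doublings, and every flask did that twice. Both arms therefore had about ten generations, however long you waited for them. You can go straight ahead.

Start with raw integer counts, and filter out guides with few reads in the no-inducer flasks. Give your sample sheet two factors, carbon and inducer, with glucose and no inducer as the references. Fit ~ carbon * inducer, letting DESeq2 handle sequencing depth. You don't need a term for hours or generations.

Next, pull out the interaction coefficient with results(). Setting lfcThreshold=1 and keeping adjusted P below 0.05 is a reasonable choice. Negative values are the ones you want, as they mean that induction depleted the guide more on ferulate than on glucose. Use this direct test, because a guide can be significant in one arm and miss the cutoff in the other while having much the same effect in both.

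Then look over the output. Nontargeting guides, if you have them, should have interactions around zero, and ribosomal genes shouldn't dominate. Trust a gene more when independent guides agree. A guide with almost no reads left on either substrate can't tell you where it hurts more.

Finally, remake your best few knockdowns and run growth curves on both carbon sources to get actual rates. I would skip any extra alignment of the arms. Your passaging already matched them, and forcing their trends together could wipe out a real, widespread effect of ferulate.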